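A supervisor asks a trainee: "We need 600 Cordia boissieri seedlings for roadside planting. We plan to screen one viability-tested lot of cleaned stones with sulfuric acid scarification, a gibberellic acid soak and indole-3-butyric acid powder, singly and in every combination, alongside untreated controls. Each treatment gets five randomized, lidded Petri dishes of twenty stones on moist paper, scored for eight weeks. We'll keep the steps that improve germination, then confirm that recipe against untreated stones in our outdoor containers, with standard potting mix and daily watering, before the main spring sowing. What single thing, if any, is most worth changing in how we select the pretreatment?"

We have three factors, so eight treatments at 100 stones each, or 800 stones. The single tested lot removes differences between seed sources, the factorial design can reveal interactions, and five randomized dishes per treatment should detect effects large enough to matter to a nursery. So let's ask whether the ranking in dishes will be the ranking in pots.

In a lidded dish, we leave each stone in a small, undrained film of water with whatever we applied to it. Indole-3-butyric acid powder stays against the emerging root, where concentrated auxin inhibits elongation. In potting mix watered daily, it is diluted, adsorbed and leached, so the same application could be harmless or even help rooting. Any soluble inhibitors from the stones also linger on paper, and eight humid weeks favor mold, perhaps especially on acid-damaged stones. These effects depend on the treatment, so we cannot subtract them using the untreated control.

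We would also be scoring an earlier outcome than the one we need. Any benefit from auxin is likely to come mostly after germination, while gibberellic acid can raise germination yet produce weak, elongated plants. A visible radicle tells us little about either effect.

Does our outdoor confirmation rescue us? It would expose a winner that does no better than untreated stones, but it cannot recover a useful step we have already discarded. We don't know that the ranking will change in this species, but there are good reasons it could, and we might find out with no time left before spring. Sowing the same 800 stones in mix mainly costs space, which we need for 600 seedlings anyway.

The risk worth removing is rejecting the best nursery recipe because of how it behaves in a dish. We should run the full screen in randomized outdoor containers, with our usual mix and watering, and select on healthy seedlings per stone sown.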